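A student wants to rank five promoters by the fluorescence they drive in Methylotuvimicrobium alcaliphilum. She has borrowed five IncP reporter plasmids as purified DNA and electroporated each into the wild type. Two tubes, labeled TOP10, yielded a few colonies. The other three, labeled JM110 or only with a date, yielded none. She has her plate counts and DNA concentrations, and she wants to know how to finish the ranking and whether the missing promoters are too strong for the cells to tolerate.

**1. Do the empty plates show that those promoters are too strong?**

No. JM110 lacks Dam and Dcm methylation. Although unmethylated DNA transforms many bacteria better, it can abolish transformation in this species. Promoter identity is therefore confounded with DNA source.

**2. What should she do before measuring fluorescence?**

She should prepare all five plasmids in one Dam⁺ Dcm⁺ host, such as TOP10. BL21 is unsuitable because it lacks Dcm. She should then pulse equal amounts beside a known replicating vector from that host and a no-DNA control, and confirm colonies by PCR. Evidence for the host effect is narrow, but she can check it by pulsing an old JM110 preparation beside its replacement.

**3. What if every plasmid, including the control, still yields too few clones?**

She should compare wash buffers, voltages and recovery times with the DNA source fixed. If yields stay low, the native plasmid may be competing with her IncP vectors, even if she delivers them by conjugation. She could rank all five promoters in a strain cured of it, although the benefit for electroporation is only inferred.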